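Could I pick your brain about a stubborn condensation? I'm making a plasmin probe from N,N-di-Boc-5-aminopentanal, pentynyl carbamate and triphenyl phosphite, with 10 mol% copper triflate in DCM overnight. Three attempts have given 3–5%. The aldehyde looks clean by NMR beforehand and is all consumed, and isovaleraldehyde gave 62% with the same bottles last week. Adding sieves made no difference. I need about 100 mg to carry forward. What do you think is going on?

The di-Boc aldehyde is almost certainly the problem, as it condenses very poorly under these conditions. The likely reason, though unproven, is that the Lewis acid removes one Boc, and copper triflate can also release traces of triflic acid. The resulting NH carbamate is perfectly placed to close onto the aldehyde as a six-membered ring, giving an iminium that becomes the enecarbamate, oligomerises or captures phosphite. That would explain why the aldehyde disappears, isovaleraldehyde works and sieves don't help.

To check, stir a little aldehyde with the catalyst alone in DCM for an hour or two, filter through a plug and take an NMR. Loss of the aldehyde and one Boc, perhaps with new enecarbamate vinyl signals, would support it. Also search your old crude by LC-MS for the cyclic phosphonate and for product lacking one or both Boc groups. Any Boc loss from product that had already formed could leave usable material, including free amine stuck on the baseline. Boc also falls off in the source, so look for separate retention times.

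I'd change to 5-azidopentanal, which cannot cyclise this way. Heat 5-bromopentanol with sodium azide in water at 80 °C for 18 hours, extract into ether and wash out inorganic azide before any contact with DCM, acid or copper. Then oxidise with Dess-Martin periodinane. Small azides can explode, so work small behind a shield and never distil. Use it fresh under your existing conditions on 2 mmol, where even 20% gives you well over 100 mg, and you can hope for about three times that. The azide and alkyne tolerate copper(II), but keep out reductants that could start a click reaction.

Release the amine with polymer-supported triphenylphosphine in THF at room temperature for about three days, with water to hydrolyse the iminophosphorane, then filter. This avoids the hydrazine a phthalimide would need, which can attack the phenyl esters. Trial it on 10 mg, confirming azide loss by IR and intact alkyne and esters by NMR and LC-MS. If you need side-chain Boc downstream, add it straight afterwards.

Should the alkyne prove troublesome, do the condensation with benzyl carbamate, reduce the azide and add Boc, then hydrogenolyse and install the pentynyl carbamate last. I wouldn't spend a fourth attempt on the di-Boc aldehyde.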